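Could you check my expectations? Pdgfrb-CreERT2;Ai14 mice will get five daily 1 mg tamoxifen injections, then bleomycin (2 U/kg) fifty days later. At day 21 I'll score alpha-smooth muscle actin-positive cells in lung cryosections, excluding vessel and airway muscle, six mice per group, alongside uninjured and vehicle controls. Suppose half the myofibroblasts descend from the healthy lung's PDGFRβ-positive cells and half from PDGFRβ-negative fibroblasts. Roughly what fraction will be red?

I start from what inducible lineage tracing relies on: a driver confined to the intended cells during the pulse, and no further labelling afterwards. That is easiest in a stable tissue where the marker stays put. Injured lung lacks that property, because activated fibroblasts can switch on Pdgfrb. Any tamoxifen remaining at that point would turn originally negative cells red. Tamoxifen in oil can linger for a few weeks, but fifty days after a total of 5 mg is a generous washout, so I expect little carryover.

Next I wonder about labelling without tamoxifen, since Ai14 recombines easily and newly activated fibroblasts would make CreERT2. To lift the result from 50% to even 60%, a fifth of the negative-derived myofibroblasts would have to recombine. Background is more likely to be a few percent, and your vehicle group will measure it, provided those mice also receive bleomycin. PDGFRβ is also present on smooth muscle and some fibroblasts, so red would not prove a pericyte origin. However, you have defined the source as PDGFRβ-positive cells, so those count correctly.

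Finally, I consider incomplete recombination, which lowers the figure proportionally. Five doses with this sensitive reporter should label most target cells. A rough efficiency of 80–95% would give about 40–48% red, assuming labelled and unlabelled cells respond alike.

I would expect roughly half, probably 40–50%, of the myofibroblasts to be red. Use PDGFRβ staining in the uninjured, tamoxifen-treated lungs to measure labelling efficiency and specificity, fix before freezing to retain tdTomato, and report the red cells as descendants of the PDGFRβ-positive population.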